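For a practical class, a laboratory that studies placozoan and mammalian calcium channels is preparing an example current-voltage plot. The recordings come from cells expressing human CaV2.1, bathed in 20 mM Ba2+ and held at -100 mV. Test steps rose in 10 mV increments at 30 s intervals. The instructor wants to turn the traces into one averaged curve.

A sweep's peak equals the full response at that voltage multiplied by the fraction of channels available. Step order matters if that fraction drifts. Trichoplax CaV2 in Ba2+ behaves this way, fading despite 60 s rests unless 50 ms at -200 mV precedes each step.

These cells express human CaV2.1, which lacks that behavior and is unaffected by the prepulse. The fraction can be treated as constant, so it cancels on normalization. Divide each cell's leak-subtracted peaks by the magnitude of its largest inward current, average across cells, and plot against voltage.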